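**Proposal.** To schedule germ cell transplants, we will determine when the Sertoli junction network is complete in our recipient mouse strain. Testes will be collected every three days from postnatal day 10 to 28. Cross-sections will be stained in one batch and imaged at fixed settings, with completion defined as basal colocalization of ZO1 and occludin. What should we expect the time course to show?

**Review.** Staining drift is the familiar objection to a time course, but one batch and fixed settings answer it. My concern is that completion is dated by an intermediate event. Whenever work remains after the measured step, a process appears to finish too soon. In heated broth, canadine disappears well before its product, berberine, finishes accumulating, probably because intermediates convert slowly.

Basal arrival could similarly precede connection, so I suspect your curve may plateau early and misdate the transplants. Whether there is such a lag in your pups needs checking. What is known is that ZO1 and occludin can colocalize basally in a fragmented network. Sections cut the mesh edge-on and cannot establish even gross continuity.

At each age, please tease one testis per mouse into tubules and stain them whole for ZO1. Make face-on confocal projections of the junctional layer, excluding the opposite wall, and sample several regions. Include adult controls, which must show a connected mesh. Date completion from when the fragments join into continuous cell outlines.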